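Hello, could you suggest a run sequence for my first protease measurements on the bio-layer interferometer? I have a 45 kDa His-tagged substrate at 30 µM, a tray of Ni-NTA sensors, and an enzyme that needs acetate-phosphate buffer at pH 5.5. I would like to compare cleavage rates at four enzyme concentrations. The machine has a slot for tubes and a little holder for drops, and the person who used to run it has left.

The choice that matters most is where you measure, and you should use the little holder. Your buffer loosens the His tag's grip, so a 250 µL tube carries away intact substrate and gives apparent activity even without enzyme. With only 4 µL around the tip, the signal should hold steady until something cuts.

Set shaking to 2200 rpm and make all dilutions in your reaction buffer. Begin with 30 seconds of baseline in a tube. Load from a drop of 14 µM substrate for about a minute, aiming for equal saturation on each sensor. Rinse in a tube for one minute, where some downward slope is normal. Then give the tip 30 seconds in a new buffer drop to halt that slope and let the transfer jump pass. Finally, replace the buffer with 4 µL of enzyme.

Fit the straight section around 2 to 10 seconds, reverse the sign, and subtract any rate from a buffer-only drop. Check that your four rates scale with concentration. Experience with this approach is limited, so make sure inhibited enzyme stays flat for your whole measurement time.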